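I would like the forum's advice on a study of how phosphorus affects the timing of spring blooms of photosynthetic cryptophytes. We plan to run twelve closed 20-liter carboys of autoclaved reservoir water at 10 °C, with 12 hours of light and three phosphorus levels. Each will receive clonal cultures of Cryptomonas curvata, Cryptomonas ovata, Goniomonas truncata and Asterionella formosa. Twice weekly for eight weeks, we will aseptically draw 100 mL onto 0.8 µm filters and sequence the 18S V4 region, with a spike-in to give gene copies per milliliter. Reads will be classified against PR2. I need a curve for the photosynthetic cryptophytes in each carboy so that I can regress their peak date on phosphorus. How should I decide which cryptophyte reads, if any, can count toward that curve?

Can I simply sum everything PR2 calls a cryptophyte? That risks including Goniomonas truncata, a phagotroph with no plastid. Its abundance should follow its bacterial food, so its reads could shift the apparent peak. Asterionella is photosynthetic, but it is a diatom and is also excluded.

Could the Cryptomonas reads hide nonphotosynthetic cells? The genus does contain colorless lineages, which would matter in an open reservoir. Here, however, the water is autoclaved, the carboys are closed, sampling is aseptic, and both inoculated clones belong to photosynthetic species. Any DNA surviving autoclaving cannot multiply into a bloom. Even if the clones ate some bacteria, they would remain photosynthetic.

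Can V4 separate them from Goniomonas? The genera are distant enough for that, and confusing the two Cryptomonas species would not affect their sum.

Does every Cryptomonas read represent the same gene? Not necessarily, because these cells also carry a nucleomorph with its own divergent 18S. The primers may amplify it, but PR2 labels nucleomorph sequences separately, so I can restrict the count to nuclear reads.

Could gene counts misplace the peak? The spike-in removes the distortion that a diatom bloom would cause in relative abundances, and these cells are far too large to pass intact through a 0.8 µm filter. Different copy numbers could weight one species more heavily, so the result is a peak in gene copies, which is the quantity you set out to measure.

Which reads would I count, then? I would sum the nuclear 18S reads assigned to Cryptomonas, leave out Goniomonas and nucleomorph reads, convert to copies per milliliter, and take one peak date per carboy. Because you control which organisms are present, I am highly confident that genus-level assignment will isolate your photosynthetic cryptophytes.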